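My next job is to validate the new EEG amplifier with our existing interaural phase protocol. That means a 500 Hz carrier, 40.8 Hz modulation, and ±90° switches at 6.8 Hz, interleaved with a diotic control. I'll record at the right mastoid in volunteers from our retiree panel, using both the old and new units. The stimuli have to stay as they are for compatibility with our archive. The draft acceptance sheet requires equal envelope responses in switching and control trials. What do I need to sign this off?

That requirement could fail a perfectly good amplifier. With these stimuli, the 40.8 Hz response averages higher in switching trials than in diotic ones, for all that the envelopes match. Perhaps the sixth harmonic of the switching response sums with it, or perhaps the phase differences modify the 40 Hz response itself.

If I were free to, I'd modulate at 81.6 Hz, where no difference is detectable. The archive rules that out, so noise and rejection rates look like my best starting point.

For each amplifier, I'll tabulate both conditions at 40.8 Hz and at the flanking harmonics, 34.0 and 47.6 Hz. I'll confirm that the envelope response clears the noise comfortably, then compare nearby nonharmonic bins and the percentage of epochs rejected. If those match, a gap between conditions is no reason to blame the hardware. To see whether both units capture envelope encoding alike, I'll use the diotic trials.

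I'm striking the equality requirement and will compare old against new within each condition, alongside noise and rejections.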